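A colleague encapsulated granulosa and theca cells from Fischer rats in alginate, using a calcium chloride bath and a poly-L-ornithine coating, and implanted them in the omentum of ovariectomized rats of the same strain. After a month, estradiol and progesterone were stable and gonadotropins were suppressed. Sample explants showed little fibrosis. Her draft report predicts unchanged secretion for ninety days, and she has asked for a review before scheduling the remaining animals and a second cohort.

Most people would first confirm the forecast with occasional FSH readings and a final viability stain. Both could pass while the forecast fails. In these capsules, estradiol can begin sinking around day 40-60 and keep sinking through day 90, although it stays above untreated levels. Meanwhile progesterone holds, the capsules remain intact and most cells live. FSH and LH can stay low too, with inhibin perhaps helping to restrain FSH.

The essential revision is to measure estradiol itself every week through day 90. Experience differs among laboratories for reasons nobody knows, and uncoated calcium beads injected subcutaneously can sustain output for twelve weeks. She needs her own curve, and I recommend these steps.

1. Revise the forecast for the current rats to allow a partial late estradiol loss with flat progesterone.
2. Consider a strontium chloride arm in the second cohort, beside an otherwise identical calcium arm. Pilot the concentration for capsule integrity, viability and secretion. Strontium may prevent both calcification and decline, though it is not always needed.
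3. Include intact rats and ovariectomized rats given empty capsules of each gel, because strontium itself can affect bone.
4. Assay all four hormones weekly, without thinning the schedule over days 60-90, when the arms are likeliest to separate.
5. Calculate R = (T90 − C90)/(T30 − C30), where T and C are treated and empty-capsule mean estradiol on those days. A value near one indicates stability. Compare individual rats' slopes after day 40 between arms.
6. Examine early and late explants for mineral, confirming it with von Kossa staining.

An isolated estradiol fall should direct suspicion to the gel, and deposits plus decline confined to calcium would implicate it. If both arms fall or progesterone rises, she should investigate cell loss, oxygen supply and luteinization.

The evidence for strontium is limited, and stiffness could be responsible instead of calcification. Longer durations, different sites, other cells or mismatched donors need fresh testing.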